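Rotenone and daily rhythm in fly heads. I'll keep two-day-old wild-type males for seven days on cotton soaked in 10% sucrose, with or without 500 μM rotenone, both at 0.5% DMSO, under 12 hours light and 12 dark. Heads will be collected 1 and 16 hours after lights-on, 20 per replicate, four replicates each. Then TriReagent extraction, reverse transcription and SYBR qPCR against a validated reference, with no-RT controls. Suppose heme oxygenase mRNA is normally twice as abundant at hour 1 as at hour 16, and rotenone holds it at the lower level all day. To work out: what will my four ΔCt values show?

I start from what the instrument sees, which is the cycle at which double-stranded product crosses a fluorescence threshold. With efficient amplification, half as much template crosses one cycle later. If I define ΔCt as heme oxygenase Ct minus reference Ct, lower expression gives a higher number.

Could the solvent produce the pattern? A week of DMSO might shift a stress-responsive gene somewhat, but both groups receive 0.5%, and both share the sucrose diet. To erase the comparison, the vehicle would have to remove the morning peak itself, or affect the groups very differently. Rotenone may reduce feeding and so solvent intake, but I have little reason to expect that to cause a twofold change at only one time. If rotenone did nothing, I would see the same morning-to-night difference in both groups.

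Could something else supply or hide the signal? SYBR also reports genomic products and primer dimers, which could flatten a difference. They would have to contribute an amount comparable to the real transcript, and the no-RT controls and ordinary melt curves should expose that. A reference that shifted with time or treatment would also mislead me, but this one is validated.

So, calling the control ΔCt at hour 1 x, I expect control at hour 16 to be about x + 1, rotenone at hour 1 to be about x + 1, and rotenone at hour 16 to be about x + 1. The value of x depends on the reference and primers. Relative to the morning control, those are expression levels of 1, 0.5, 0.5 and 0.5. Rotenone thus raises ΔCt by one cycle at hour 1 and leaves it unchanged at hour 16, giving a treatment-by-time interaction. I would describe that as loss of the difference between these times, since two sampling points alone cannot distinguish a flat rhythm from a shifted one.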